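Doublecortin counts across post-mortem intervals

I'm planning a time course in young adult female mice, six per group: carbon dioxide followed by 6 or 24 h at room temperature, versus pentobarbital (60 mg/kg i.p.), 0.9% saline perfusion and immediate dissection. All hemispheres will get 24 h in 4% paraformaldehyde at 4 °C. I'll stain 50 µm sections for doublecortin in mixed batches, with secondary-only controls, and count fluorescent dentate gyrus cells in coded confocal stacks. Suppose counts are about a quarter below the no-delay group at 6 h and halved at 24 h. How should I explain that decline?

A cell is counted only if it retains enough recognisable doublecortin to stand out from background. Between death and fixation, proteases remain active, microtubules come apart and fine processes deteriorate, all of which proceed readily at room temperature. Doublecortin is a microtubule-associated protein that is vulnerable to this, so dendritic staining should fragment and weakly labelled cell bodies should progressively drop below detection.

The no-delay mice also differ in how they are killed and in being perfused, so it is reasonable to ask whether that could produce the decline. Carbon dioxide acts within minutes, whereas new neurons express doublecortin for roughly two to three weeks. Neither it nor pentobarbital has time to change the size of that population, and a few minutes of hypoxia and acidosis are slight beside six hours in an unfixed brain. Saline perfusion clears blood but fixes nothing, so all groups depend on the same immersion fixation. Residual blood can add autofluorescence, but it lies in vessels, will show in your secondary-only controls and is unlikely to hide a quarter of the labelled neurons in confocal stacks. Most tellingly, the 6 h and 24 h groups are killed identically, yet counts fall from about 75% to 50% of the reference between them. The killing method cannot account for that, and the earlier drop fits the same continuing decay.

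With matched animals, equal fixation, mixed staining batches and coded counting, the delay is the sound explanation. Report a progressive post-mortem loss of doublecortin immunoreactivity, most likely from protein degradation and structural breakdown before fixation, which leaves about a quarter fewer detectable cells at 6 h and half as many at 24 h. The delayed samples underestimate the immature neurons present at death, and their lower counts do not indicate less neurogenesis in life.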